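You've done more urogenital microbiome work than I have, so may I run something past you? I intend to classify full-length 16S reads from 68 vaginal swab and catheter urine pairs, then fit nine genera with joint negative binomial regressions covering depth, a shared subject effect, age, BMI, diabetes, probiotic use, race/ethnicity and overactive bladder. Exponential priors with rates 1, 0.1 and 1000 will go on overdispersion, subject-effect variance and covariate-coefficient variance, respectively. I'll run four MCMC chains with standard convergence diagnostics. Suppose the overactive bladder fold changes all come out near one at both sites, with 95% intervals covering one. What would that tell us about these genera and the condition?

My first reading would be that these genera don't differ much with overactive bladder, but let me check what the priors allow. Rates of 1 and 0.1 give means of 1 and 10, which seem reasonable. A rate of 1000, though, gives the coefficient variance a mean of 0.001. That's a standard deviation of about 0.03 on the natural log scale, so you'd be starting out roughly 95% sure that each fold change lies between 0.94 and 1.07.

Could the data overcome that? With 68 women and overdispersed genus counts, I'd guess at a standard error of roughly 0.4 for a log fold change between groups. That's a variance of 0.16 against the prior's 0.001, so the data get less than 1% of the weight. A true threefold difference would come out at around 1.01. The variance is estimated, admittedly, but that exponential tail penalises larger values far too heavily for this sample to lift it. Your chains could converge perfectly on that answer, too.

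I'd check that the software really takes 1000 as a rate and applies it to the variance. Then I'd refit with something like a normal prior with a standard deviation of 1 on the coefficients, trying 0.5 and 2 as well, and compare the posteriors with the priors.

As specified, those fold changes would tell us almost nothing about overactive bladder, because you'd get them with or without a substantial association.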